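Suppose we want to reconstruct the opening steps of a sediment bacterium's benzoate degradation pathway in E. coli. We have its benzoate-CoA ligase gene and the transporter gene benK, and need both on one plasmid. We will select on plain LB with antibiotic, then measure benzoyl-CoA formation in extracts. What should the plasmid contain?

An extract requires a clone, and a clone requires a plasmid that growing cells can keep. In E. coli on rich medium without added benzoate, either gene alone is clonable, but the obvious two-gene design gives no correct clones, probably because dead-end benzoyl-CoA sequesters CoA. Adding consuming enzymes makes the combination obtainable with both functions preserved. Hence the plasmid should reach beyond the two steps under study. Assemble benK and the ligase gene with Geobacter metallireducens bbsABCD in one step, and verify sequence, uptake and activation.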